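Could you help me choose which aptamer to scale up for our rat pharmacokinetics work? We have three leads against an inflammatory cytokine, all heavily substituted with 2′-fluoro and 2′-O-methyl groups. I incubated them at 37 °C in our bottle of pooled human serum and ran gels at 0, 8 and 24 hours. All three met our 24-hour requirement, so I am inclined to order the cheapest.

Hold the order, because a mild pool can make unequal leads look alike. Half-lives can shift more than tenfold between human sera.

Buy at least three independent sera that have not been heat-inactivated. In each, incubate your leads beside pegaptanib's oligonucleotide, matched for PEG status, sampling at zero and from five minutes to 24 hours. Divide each lead's half-life by this benchmark's in the same serum. Scale up one that at least equals it in the harshest serum and lasts long enough for your application in the others. Let price settle any tie.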